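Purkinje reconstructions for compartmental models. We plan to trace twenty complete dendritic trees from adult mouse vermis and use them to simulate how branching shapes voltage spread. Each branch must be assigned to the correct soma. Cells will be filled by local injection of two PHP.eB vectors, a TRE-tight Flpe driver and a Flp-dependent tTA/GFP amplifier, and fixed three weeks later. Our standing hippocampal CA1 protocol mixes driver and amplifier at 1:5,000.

1. Make 1:30 your first driver:amplifier mixture. Purkinje cells need roughly 30–300 times more driver than CA1 for similar sparseness, so the standing protocol may leave too little to trace.
2. Inject 1:300 and 1:3,000 for comparison, since the best ratio could differ from 1:30. Hold the amplifier constant so that only the driver varies.
3. Include a fixed dose of constitutive red marker virus. Counting green cells among red Purkinje cells distinguishes sparse labelling from a poor injection.
4. Collect the modelling set at the ratio that gives separable trees at three weeks.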